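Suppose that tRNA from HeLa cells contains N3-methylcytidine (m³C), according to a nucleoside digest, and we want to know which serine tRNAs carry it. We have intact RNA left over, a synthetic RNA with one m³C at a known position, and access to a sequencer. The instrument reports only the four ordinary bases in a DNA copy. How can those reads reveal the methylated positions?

A reverse transcriptase meeting m³C stops, copies correctly, or miscopies and continues. Call these counts S, C and M. Only M gives read-through mismatches, so useful yield is M/(S + C + M). Each term depends on the enzyme's response to m³C itself, which neither general fidelity nor m¹A bypass establishes. Thus HIV-derived enzymes have no automatic advantage. Start with ProtoScript II, which crosses m³C with frequent errors despite its M-MuLV origin, in supplied buffer with 1 mM dNTPs at 42 °C. Evidence across sequences and buffers is thin, so measure this yield on your synthetic RNA, retaining truncated cDNAs.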